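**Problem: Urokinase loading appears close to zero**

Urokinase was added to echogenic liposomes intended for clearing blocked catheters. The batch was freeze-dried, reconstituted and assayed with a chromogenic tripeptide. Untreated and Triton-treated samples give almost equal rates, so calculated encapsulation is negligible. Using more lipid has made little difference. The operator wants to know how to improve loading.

**Likely cause:** The substrate is only a tripeptide, and these membranes have been freeze-dried. In such liposomes, enclosed tPA can cleave small peptides while shielded from proteins. Urokinase may do likewise, leaving little for lysis to reveal even when loading has worked.

**Action:** Before reformulating, measure how much activity escapes a protein inhibitor. Treat intact sample for five minutes with a fourfold molar excess of active PAI-1, dilute, and measure the initial rate. Divide by the rate of a matched uninhibited sample and multiply by 100. This surviving share is the enclosed percentage.

Repeat both measurements after five minutes in 0.5% Triton to obtain the background. Activity that resists PAI-1 until detergent is added indicates shielding, so do not discard it as a bad control. Verify that free urokinase is almost fully inhibited and that more PAI-1 changes nothing.

**Caution:** Evidence is mixed even for tPA, so validate this with urokinase. If lysis clearly raises activity beyond Triton's effect on free enzyme, substrate entry may be limiting and the surviving share will understate loading.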